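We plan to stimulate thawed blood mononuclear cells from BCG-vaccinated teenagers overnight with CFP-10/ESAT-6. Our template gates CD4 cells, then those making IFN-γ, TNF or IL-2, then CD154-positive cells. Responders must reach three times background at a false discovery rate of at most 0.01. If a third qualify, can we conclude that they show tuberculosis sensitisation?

Vaccination is the obvious worry, but BCG lacks both of your antigens. A count ending on a general activation marker also gives me pause, because noise and non-specific activation can outlast background correction and pass for recognition. Overnight CD154 alone can greatly overcount sensitisation, for reasons unknown and not in every laboratory.

That overcount, however, needs cells expressing only CD154 to enter the tally. Yours are removed at the preceding gate, so every cell you count makes a cytokine, and you already demand both significance and a fold increase.

So yes, report that third as showing sensitisation, bearing in mind that weak responders can be missed. Your routine validation donors, positive and negative by interferon-gamma release assay, are the place to check that the readout separates people locally. Use the template as it stands.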